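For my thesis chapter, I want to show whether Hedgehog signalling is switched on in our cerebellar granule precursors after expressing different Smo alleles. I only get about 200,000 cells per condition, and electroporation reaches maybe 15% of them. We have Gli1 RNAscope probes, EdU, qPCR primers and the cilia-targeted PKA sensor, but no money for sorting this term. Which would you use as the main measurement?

I would use Gli1 RNAscope, scored cell by cell in the electroporated population. Gli1 is a direct readout of pathway output, and imaging lets you pick out the expressing cells without sorting. In bulk qPCR, a fivefold rise in 15% of cells becomes only 1.6-fold, and varies with electroporation efficiency. EdU measures proliferation, which has other inputs, while the PKA sensor reports an upstream step that need not translate into transcription.

Express each allele with a marker on the same plasmid, such as IRES nuclear GFP. Plate about 50,000 cells per small poly-D-lysine-coated well or spot, giving four per condition, and fix at about 48 hours, once the Gli1 induced in vivo has subsided. Include empty vector and wild-type Smo, plus SmoM2 if you have it, each with vehicle or 100 to 200 nM SAG. Leave Shh out of the basal medium.

Pilot the marker detection first, because RNAscope processing can destroy GFP fluorescence and its epitopes. Use anti-GFP after hybridisation with the mildest protease treatment that works, alongside positive and negative control probes. If that fails, a probe against the marker transcript is the fallback.

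Count Gli1 dots in 100 to 200 marker-positive cells per condition, blinded, using QuPath or CellProfiler. Untransfected neighbours give you an internal baseline. Use at least three independent preparations and treat those as your n. Compare cells with similar marker intensity, since overexpressing even wild-type Smo can activate the pathway.

Remember that endogenous Smo will respond to SAG. This design readily identifies activating alleles, but showing loss of function requires removing endogenous Smo, for example with Cre in floxed cells.

For supporting evidence, give a two-hour pulse of 10 µM EdU in a sister well and score the marker-positive cells. Keep qPCR for checking that each preparation responds to SAG, and the sensor for asking why an interesting allele behaves as it does.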